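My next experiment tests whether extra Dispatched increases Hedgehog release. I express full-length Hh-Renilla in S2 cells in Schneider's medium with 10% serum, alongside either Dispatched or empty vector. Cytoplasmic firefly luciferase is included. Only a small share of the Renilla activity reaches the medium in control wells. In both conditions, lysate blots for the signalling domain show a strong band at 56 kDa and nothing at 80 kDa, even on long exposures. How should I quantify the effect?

The lone 56 kDa band shows that your fusion is essentially all processed. Overexpressed Hedgehog can outrun the cholesterol available to S2 cells, which make no sterols, and then an 80 kDa precursor builds up and inflates the lysate signal. That calls for supplementation. You detect no precursor in either condition, so keep your medium and use the ordinary secretion ratio.

Set up independent transfections with equal amounts of reporter and total DNA. Use the same serum lot and expression conditions as for the blots, and collect every well after the same interval. Clear the medium by centrifugation, prepare the lysates, and read both within the luminometer's linear range.

For each well, divide total Renilla activity in the medium by total activity in the lysate. Report the fold change between Dispatched and empty vector, with its uncertainty across transfections. No correction for precursor is needed.

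Use the firefly readings to check that extra Dispatched does not damage the cells. If they remain intact, a higher ratio supports increased release of mature Hedgehog.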